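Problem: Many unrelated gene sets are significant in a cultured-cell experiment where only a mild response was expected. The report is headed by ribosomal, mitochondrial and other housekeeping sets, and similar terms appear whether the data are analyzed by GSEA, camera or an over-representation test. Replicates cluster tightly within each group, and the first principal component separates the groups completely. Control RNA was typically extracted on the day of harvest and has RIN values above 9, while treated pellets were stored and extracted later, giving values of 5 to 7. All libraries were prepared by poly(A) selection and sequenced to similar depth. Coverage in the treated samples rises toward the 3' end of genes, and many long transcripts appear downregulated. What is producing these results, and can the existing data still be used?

RNA degradation in the treated samples is almost certainly responsible. Poly(A) selection captures only the 3' ends of broken transcripts, so long genes lose counts and short housekeeping genes appear enriched. All three tests inherit that bias.

Because quality and treatment are completely confounded, the data are only exploratory, and adjusting for RIN would also remove treatment signal.

- To confirm, plot fold change against transcript length and compare RSeQC transcript integrity scores.
- To salvage candidates, recount all samples using only the last few hundred bases of each transcript, then validate on fresh material.
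- For reliable conclusions, repeat with immediate lysis and mixed extraction batches, aiming for RIN above 8. If extraction must wait, freeze everything in TRIzol at -80°C.

For irreplaceable samples, remaking both groups' libraries with rRNA depletion reduces the bias.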